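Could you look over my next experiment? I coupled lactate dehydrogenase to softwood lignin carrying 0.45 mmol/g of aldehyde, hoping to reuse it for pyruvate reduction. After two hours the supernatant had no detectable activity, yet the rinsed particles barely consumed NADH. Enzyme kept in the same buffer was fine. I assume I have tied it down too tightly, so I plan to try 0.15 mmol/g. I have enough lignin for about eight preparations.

I would raise the density. Your plan would be reasonable on agarose, but lignin grabs protein without any help from aldehydes. Cutting them back probably exposes more hydrophobic backbone, which can hurt the enzyme more than being tied down does. Here is how I would use your material.

1. Make a batch at about 1.5 mmol/g and, if you can, another near 1.9. Run them alongside your present carrier, giving each 5 mg protein per gram for two hours. A gain of tenfold or more is possible, but the evidence is limited, so let this comparison decide. There is no established benefit to going higher.

2. Reduce some carrier with sodium borohydride, wash it, and only then add enzyme. If much of the protein still disappears from solution, you have noncovalent adsorption.

3. Pick the winner by activity per gram of washed particles. Also work out yield, which is offered minus supernatant activity, all divided by offered activity, and recovery, which is bound specific activity divided by free specific activity. Your yields may all look excellent however much the recoveries differ.

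4. If yield is high, recovery is still poor and the reduced sample binds strongly, mask the surface. Leave the aldehyde carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce it with borohydride and wash it. Add enzyme for one hour in 10 mM phosphate at pH 8. Attachment will now be ionic. Should you need it covalent, graft on glucosamine and oxidize with periodate. I would not spend lignin on adding glycerol, ethanol or detergent during binding.

5. Wash a little of the ionic preparation with 3 M sodium chloride, then ethanol, and run both washes on a gel. Anything released only by ethanol suggests that hydrophobic contacts remain. Put the rest through several pyruvate reductions to check that its activity lasts.

Keeping around a tenth of the free enzyme's activity would be respectable. If even coated lignin leaves you with almost nothing, move to a different support.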